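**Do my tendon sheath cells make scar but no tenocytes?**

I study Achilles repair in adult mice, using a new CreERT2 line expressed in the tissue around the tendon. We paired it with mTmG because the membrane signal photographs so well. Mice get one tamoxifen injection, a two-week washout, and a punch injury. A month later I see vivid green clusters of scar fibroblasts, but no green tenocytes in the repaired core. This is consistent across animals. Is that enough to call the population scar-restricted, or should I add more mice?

**Accepted answer**

Spend the extra mice on a second reporter. More animals of the same genotype may simply repeat the same blind spot.

One injection gives Cre a short window, and reporters differ in how readily they recombine during it. The gap can exceed tenfold even between Rosa26 alleles. How well a cell photographs is no guide to this. If few sheath cells switched, you could get vivid scar clusters and still miss those that make tenocytes.

1. Mate driver heterozygotes to mice with R26R-EYFP on one chromosome and mTmG on the other. Give the driver-positive littermates identical doses, washouts, and injuries.
2. Digest tendons with their sheaths and use flow cytometry to find the proportion of live cells that are labeled. Divide the EYFP proportion by the mTmG proportion within each litter, and do this for several litters.
3. If practical, confirm the difference in mice with both reporters. You will need spectral detection or filters that separate GFP and YFP.
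4. Boost the signal in thick sections with anti-GFP, using mice with just one reporter because the antibody recognizes both. Scan the whole repair by confocal microscopy for small clusters.
5. For each reporter, calculate labeled cells expressing a tenocyte marker, such as tenomodulin, divided by all labeled cells.
6. Check new positives with another marker, such as scleraxis. Make sure resident tenocytes do not express the driver at dosing, and include injured mice that never received tamoxifen.

Use whichever reporter labels more cells. EYFP's advantage is known from a narrow setting in embryonic lung, so your ranking may differ, and any gap should narrow as labeling nears saturation.

If labeled tenocytes appear, their share of all tenocytes is a minimum estimate of the contribution. In the meantime, write, "We detected no labeled tenocytes, although incomplete recombination prevents us from excluding this fate."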